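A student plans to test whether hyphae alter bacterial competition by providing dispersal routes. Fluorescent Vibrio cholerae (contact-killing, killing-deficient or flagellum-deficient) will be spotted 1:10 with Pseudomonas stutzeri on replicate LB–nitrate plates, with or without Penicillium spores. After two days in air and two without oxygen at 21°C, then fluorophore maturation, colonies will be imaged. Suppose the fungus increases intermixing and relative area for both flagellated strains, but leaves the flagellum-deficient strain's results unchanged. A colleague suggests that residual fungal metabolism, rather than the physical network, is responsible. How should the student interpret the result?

The images record where fluorescent cells ended up and how much territory they occupy. Fungal metabolism could affect this, since a fungus that has stopped growing may still release metabolites or alter pH, and it has already had two aerobic days to modify the medium. It could also affect fluorescence, although maturation in air limits any oxygen-related bias.

If there were no dispersal along hyphae, however, such changes in nutrition, growth or brightness should also affect the flagellum-deficient strain, which shares essentially the same metabolism and encounters the same fungus. Its results are unchanged. A metabolic explanation would therefore have to act specifically through swimming, for example by chemotaxis. That is possible, but cells on ordinary firm agar still need a liquid path, which the water films around hyphae supply. Chemical cues could assist that movement, but are unlikely to replace the route.

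The student should interpret the result as good evidence that hyphae promote flagellum-dependent dispersal, increasing intermixing and the area occupied by V. cholerae. Because the killing-deficient strain also benefits, contact killing is not required. Residual metabolism is unlikely to be the main cause, and inert fibres would offer an optional test of whether a physical network alone is sufficient.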